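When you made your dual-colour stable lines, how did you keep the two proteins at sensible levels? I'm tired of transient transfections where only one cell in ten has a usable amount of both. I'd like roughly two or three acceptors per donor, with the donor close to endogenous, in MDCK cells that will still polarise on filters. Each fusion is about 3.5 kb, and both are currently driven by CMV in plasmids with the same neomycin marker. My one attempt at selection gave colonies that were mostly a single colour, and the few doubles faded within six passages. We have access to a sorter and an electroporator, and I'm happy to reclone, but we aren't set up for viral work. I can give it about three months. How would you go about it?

I'd use piggyBac with two separate vectors, different selection markers and no CMV, then sort for the ratio. Your shared marker lets cells survive with either plasmid, and CMV silencing probably explains the fading.

- In weeks 1 to 3, reclone the donor under a modest promoter such as PGK and the acceptor under EF1α or CAG. Link puromycin resistance to one and blasticidin resistance to the other through an IRES, so survival depends on transcribing each fusion. Run kill curves meanwhile.
- In weeks 4 and 5, electroporate with donor and acceptor at about 1:2, with transposase making up a quarter of the DNA. Start selection after 48 hours, typically at 2 to 5 µg/ml puromycin and 5 to 10 µg/ml blasticidin.
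- In weeks 6 to 8, sort single cells with dim donor and moderate acceptor into two or three 96-well plates. Freeze a sorted pool as insurance.
- In weeks 9 to 12, screen about a dozen clones. Blot for the donor protein to compare tagged and endogenous bands, and check resistance across filters, ZO-1 and an apical marker against parental cells. Keep three clones that hold their expression over six passages, since MDCK clones vary considerably.

Brightness alone won't give you the molar ratio, so calibrate the sorter and microscope with a 1:1 fusion of your two fluorophores separated by a long spacer to minimise FRET. Freeze early passages and maintain selection between experiments.

A single 2A construct is simpler if you can accept roughly 1:1 expression. If either fusion disturbs polarity, make it doxycycline-inducible and induce after the monolayer forms. A CRISPR knock-in is best when endogenous donor levels are essential, but adding the acceptor afterwards would make three months tight.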